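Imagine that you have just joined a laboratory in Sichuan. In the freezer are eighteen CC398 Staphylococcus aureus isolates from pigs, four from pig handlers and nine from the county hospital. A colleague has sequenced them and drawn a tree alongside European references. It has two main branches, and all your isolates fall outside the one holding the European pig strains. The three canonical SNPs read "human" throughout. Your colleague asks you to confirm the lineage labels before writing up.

What have you actually established? Only that these isolates are outside the classic livestock lineage of Europe and North America. China has another animal-adapted clade, decades old and including pig MRSA, that reads as human. Accept the labels, and you may describe a recent jump from people to pigs that never happened.

First, and this matters most, change what is in the tree. Keep the international references, but add Chinese animal, farm worker and patient genomes. Include methicillin-susceptible isolates, because they make up most of the regional animal clade. Mask recombination and rebuild from the core genome.

Second, give the SNPs just one job, which is locating the classic livestock clade.

Third, annotate every clade with host, SCCmec, resistance genes and the immune evasion genes scn, chp and sak.

Fourth, assign by supported clade membership. Classic livestock isolates have livestock SNPs and usually tet(M). Regional livestock isolates have human SNPs, sit among animal isolates and lack a complete immune evasion cluster. Look for tet(L), aac(6')-aph(2'') and erm(B), often on one island, sometimes fexA, and perhaps an SCCmec partly resembling type IX. Human-associated isolates sit among human isolates and generally keep their immune evasion genes, with Chinese hospital MRSA typically carrying a truncated type V cassette. Leave anything else unresolved.

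Fifth, derive local markers from farm and hospital collections of the same period. Keep genes found in at least 70% of both isolates and sequence types in one setting, and under 30% of both in the other. Counting sequence types limits domination by one clone, although farm markers may still largely reflect CC9.

Finally, check that hosts and genes agree across each clade. Never trust one gene, since aac(6')-aph(2'') is common in hospital clones too. A patient isolate in the animal clade shows ancestry without proving animal contact. And because farm CC398 MRSA are thinly sampled, let your own tree tell you which lineage dominates locally.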